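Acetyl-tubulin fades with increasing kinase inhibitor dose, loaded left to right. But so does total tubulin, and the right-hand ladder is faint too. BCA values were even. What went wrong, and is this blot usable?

Most likely the transfer was uneven. Your inhibitor can't fade the ladder, so the right side has a technical problem. This blot isn't usable for the dose response, because dose and position are confounded, and dividing by total tubulin won't reliably correct that.

These are the causes to consider, likeliest first:

1. Contact was poor on the right during transfer. This is the answer to favor if the prestained ladder looked even in the gel but is faint on the membrane by eye. Replace flattened sponges, wet the membrane fully (methanol first for PVDF), roll out the stack, and check that the cassette or semi-dry lid closes evenly.
2. Antibody or ECL coverage was uneven, or that side dried. This fits only if your ladder is itself detected through antibody or ECL. Use enough antibody solution for the membrane to move freely, and spread substrate over it on a level surface.
3. Imaging was uneven. If the ladder looks fine by eye but faint in the image, rotate the membrane 180 degrees and see whether the dim area switches to the other samples.

The quickest check is Ponceau, or your earlier Ponceau image, since blocking adds background. If total protein fades to the right, rerun the gel. If it is even, reimaging or reprobing may rescue this membrane.

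For the repeat, use the same lysates in shuffled order, with vehicle and ladder at both ends. Load about 5 to 10 µg, because tubulin saturates easily, and confirm even transfer before blocking. Acetylated and total tubulin run together, so use two-color fluorescence or duplicate gels to avoid stripping. If the fade persists on the right, borrow another transfer unit.

A real effect will show as a falling ratio of acetylated to total tubulin that follows dose wherever you load it.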